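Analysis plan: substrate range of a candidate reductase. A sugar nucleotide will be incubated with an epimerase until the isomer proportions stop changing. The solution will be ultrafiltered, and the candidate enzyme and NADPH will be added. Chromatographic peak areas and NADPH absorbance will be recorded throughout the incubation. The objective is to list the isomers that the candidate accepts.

Acceptance will be judged from products formed in reactions shown to be free of epimerase activity. Peak loss is insufficient, because epimerase that survives filtration can funnel every isomer into a single true substrate.

1. Each filtrate will receive fresh starting isomer and be monitored for the entire assay period. Unsupplemented filtrate is uninformative because it is already at equilibrium. Any batch that epimerises the addition will be treated by another removal method, checked for sugar integrity and retested before use.

2. Products will be counted and identified from the earliest samples onwards. One product accompanying several declining isomers will suggest interconversion, unless products comigrate or the reaction erases the distinguishing stereocentre.

3. The starting isomer will be assayed without any exposure to epimerase. Other isomers will be purified or, if unstable, generated as a subset with a more selective epimerase.

4. Isomer loss will be balanced against product formation and NADPH consumption, with a reductase-free control measuring degradation.

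If interconversion cannot be excluded, we will report only that at least one component is accepted, without relative specificity constants.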